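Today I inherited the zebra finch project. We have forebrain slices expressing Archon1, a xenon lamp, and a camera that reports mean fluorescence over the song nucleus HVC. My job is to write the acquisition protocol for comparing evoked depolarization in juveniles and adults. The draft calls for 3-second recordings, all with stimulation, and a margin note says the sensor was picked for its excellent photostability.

That margin note refers to laser-lit single cells, so I cannot use it to predict a lamp-lit average of HVC. I should allow for a dim image that sinks by several percent per recording, possibly more than the response itself. Autofluorescence might be what fades, and if it differs with age, I could mistake that for development. The cause is unproven and the evidence is sparse, so I need measurements in finch tissue.

I will add stimulus-free recordings to every field, with identical light and timing. From the raw traces I will log starting brightness, absolute loss, and 100 × (F_start − F_end) / F_start. Unlabeled slices from both ages, viewed through the same filters, will show the background's share.

My response will be the stimulated trace minus the stimulus-free trace, divided by resting fluorescence. I will hold back another stimulus-free recording and see whether the correction leaves it level. A slow difference between ages only counts if it exceeds the error left in that check.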